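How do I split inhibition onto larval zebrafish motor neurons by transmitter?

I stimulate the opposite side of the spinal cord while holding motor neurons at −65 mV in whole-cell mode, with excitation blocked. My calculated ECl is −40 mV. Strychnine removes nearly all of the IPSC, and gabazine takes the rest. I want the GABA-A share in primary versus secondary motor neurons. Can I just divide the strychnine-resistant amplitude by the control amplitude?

Best answer: That works only if both components have the same driving force. Even in a dialysed cell, GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to about 30 mV negative to calculated ECl. You could be holding almost at the GABA reversal, where a substantial conductance passes hardly any current.

Measure both current-voltage relations in every neuron. With caesium and QX-314 inside, evoke IPSCs during randomized steps from −105 to +15 mV. Repeat in strychnine, then add gabazine to confirm complete block. Subtract the baseline, average over a fixed window, and correct voltages for junction potential and uncompensated series resistance.

Fit splines. The strychnine curve is GABA, and control minus strychnine at matched voltages is glycine. Take their slopes at one voltage, say −60 mV, and report g_GABA/(g_GABA + g_gly).

Findings differ among labs, and your fish may show no separation, so compare the zero crossings. If they coincide, current ratios suffice. Until then, call your number a current fraction at −65 mV.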